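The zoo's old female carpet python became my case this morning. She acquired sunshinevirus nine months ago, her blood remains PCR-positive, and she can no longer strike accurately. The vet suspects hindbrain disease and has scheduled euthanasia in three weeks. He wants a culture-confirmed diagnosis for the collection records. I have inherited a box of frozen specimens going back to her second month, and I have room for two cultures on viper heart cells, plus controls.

That box may matter more than the necropsy. Her hindbrain will probably show lesions, but after nine months I am unlikely to grow anything from it. It belongs in histology, along with her lung.

I'll pull out all her oral-cloacal swabs and add three weekly ones in buffered saline, freezing portions. Whichever has the highest qPCR load gets the first culture. It may well be an early one, because shedding is uneven and tends to decline late. I'll vortex it, clarify it, filter it at 0.45 µm, and keep antibacterials and antifungals in the medium.

Her liver and kidney, pooled, homogenised and clarified, get the second culture. I'll freeze what remains.

With weekly passages, I'll watch for syncytia and confirm by supernatant qPCR against samples from uninfected snakes. The evidence for these choices is modest, so if both fail I'll try her next best swab before concluding anything. Growth from a swab would establish that she shed infectious virus, while leaving open what is in her brain.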